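A soil scientist would naturally assume that more rinsing gives a better sample. Yet washing the separating salt from soil's heavy mineral fraction also removes carbon, probably by dispersing particles and dissolving organic matter. Pushing a preparation harder can send the target into something you throw away.

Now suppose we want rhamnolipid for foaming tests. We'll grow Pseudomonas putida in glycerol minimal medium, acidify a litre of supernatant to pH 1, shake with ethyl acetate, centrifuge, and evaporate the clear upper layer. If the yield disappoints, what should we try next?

You might suggest more acid, or extracting the water again. But we too are keeping one fraction after a harsh treatment. Our counterpart to the rinse water is the interphase, a layer between the liquids, probably protein with product trapped in it. At pH 1 it is heavy, so we could blame a productive culture. And the water has already lost over 98% of its rhamnolipid, leaving almost nothing for a second extraction.

The soil scientist can skip washing, but we need some acid, because the layer grows again at pH 6 and 8. So take fresh supernatant to pH 3.0, where it is slight. Shake five volumes with one of solvent for 30 minutes, and centrifuge. Measure rhamnolipid in the solvent itself, divide by the starting amount, and keep any interphase until the product is accounted for.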